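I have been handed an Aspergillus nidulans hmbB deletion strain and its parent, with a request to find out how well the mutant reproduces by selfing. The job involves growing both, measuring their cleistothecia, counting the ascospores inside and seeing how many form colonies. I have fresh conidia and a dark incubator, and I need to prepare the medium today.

I should pour deep plates, 40–45 mL per 9 cm dish, and keep them unsealed throughout. My habitual taping, or simply leaving ordinary plates untaped, would give miniature, almost sporeless mutant bodies while the parent looked reassuringly healthy. Intermediate oxygen restriction is the likely explanation, but that is only inferred, so I will run both alternatives alongside. I must look around the colony rim and score the few large cleistothecia separately. They need four to six weeks to fill, losing viability as they do, which makes week four my main harvest.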